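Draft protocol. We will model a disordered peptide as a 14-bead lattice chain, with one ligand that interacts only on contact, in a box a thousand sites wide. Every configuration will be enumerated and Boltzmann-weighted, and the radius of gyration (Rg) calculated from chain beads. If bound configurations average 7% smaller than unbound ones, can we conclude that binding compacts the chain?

Comments. The ligand's own mass cannot distort Rg, since only chain beads are counted.

Your reference is whatever remains once bound states are removed. In a finite simulation, such a remainder can be unrepresentative, probably because certain shapes are captured and the rest are poorly sampled. Unbound frames of disordered proteins can thus look about 1 Å too expanded, suggesting compaction where there is none.

That requires incomplete sampling or a lingering influence of the partner. Enumeration gives exact equilibrium, your forces end at contact, and the box is enormous. The unbound set therefore represents the ligand-free chain, and the conclusion would hold for this model.

1. Classify each configuration by contact.
2. Normalise the weights within each class and calculate its mean Rg.
3. Report bound minus unbound as the compaction on binding.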